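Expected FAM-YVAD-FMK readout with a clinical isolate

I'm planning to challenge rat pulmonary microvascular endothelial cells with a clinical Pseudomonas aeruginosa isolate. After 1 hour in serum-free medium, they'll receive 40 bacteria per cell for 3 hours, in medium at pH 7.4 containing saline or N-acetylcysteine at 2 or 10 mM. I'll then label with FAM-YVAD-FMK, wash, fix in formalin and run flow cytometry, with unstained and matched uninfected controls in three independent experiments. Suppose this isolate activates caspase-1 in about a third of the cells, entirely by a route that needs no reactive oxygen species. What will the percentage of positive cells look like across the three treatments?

FAM-YVAD-FMK labelling is best established in leukocytes, and it relies on the probe entering cells, binding active enzyme covalently and washing out of everything else. The labelled cells must also survive to reach the cytometer. Endothelial cells satisfy the chemical requirements, but they are adherent, and Pseudomonas can detach or lyse them. Discarding floating cells could therefore lower the positive fraction, while damaged cells could retain some probe nonspecifically. These effects depend on the isolate's cytotoxicity, but a three-hour challenge limits them, and they should apply similarly to all three treatments. Pooling floating and harvested cells reduces the loss.

The comparison also assumes that N-acetylcysteine leaves the infection intact. If it killed the bacteria, activation would fall without any involvement of reactive oxygen species. However, 10 mM is only about 1.6 mg/mL, and its antibacterial action generally requires higher concentrations and depends heavily on acidity. At pH 7.4, substantial killing of 40 bacteria per cell within three hours is unlikely.

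A further possibility is that the added thiol consumes the probe. Fluoromethyl ketones react slowly with free thiols, however, and depend on binding in the enzyme's active site for efficient reaction. Caspase assays routinely contain millimolar reducing agent, so appreciable loss of labelling is not expected.

The percentage of positive cells should therefore be about the same with saline, 2 mM and 10 mM N-acetylcysteine, at roughly a third of the infected population plus a small background, with no dose-dependent decline. The matched uninfected controls should remain low in all three treatments.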